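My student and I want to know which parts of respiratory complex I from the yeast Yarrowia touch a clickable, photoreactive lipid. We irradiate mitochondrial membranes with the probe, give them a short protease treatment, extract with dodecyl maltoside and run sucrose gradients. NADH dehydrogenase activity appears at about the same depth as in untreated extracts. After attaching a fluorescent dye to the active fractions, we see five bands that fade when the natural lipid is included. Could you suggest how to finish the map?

Extend the dye reaction to the whole gradient before interpreting those five bands. Your activity assay locates the part that oxidizes NADH and cannot show that all the membrane pieces are still attached. In a complex this large, a sizable fragment could detach with much of the probe while the rest sediments nearly as before. That possibility rests on scant evidence from another protein, so let these controls decide.

First, prepare parallel gradients of undigested extract and of digests labeled with and without competing lipid. Image fluorescence and total protein for each fraction and the pellet.

Next, send competable bands from all depths for mass spectrometry. Other mitochondrial lipid-binding proteins may crowd the light fractions, and complex I fragments could be among them.

Alongside this, label and digest purified complex I and load it unfractionated. Additional fluorescent bands suggest losses from your peak, although purification itself can change labeling or cleavage.

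Build the map from loading-corrected competable signal summed over all fractions, and check that it accounts for the label in undigested complex I.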